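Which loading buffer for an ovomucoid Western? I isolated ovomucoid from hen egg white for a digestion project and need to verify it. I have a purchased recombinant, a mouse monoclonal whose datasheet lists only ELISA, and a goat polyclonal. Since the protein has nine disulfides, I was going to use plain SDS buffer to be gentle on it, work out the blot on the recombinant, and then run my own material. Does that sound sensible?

Accepted answer: Put your egg protein on the very first gel, both reduced and unreduced, and let it choose the buffer.

Optimizing on the purchased protein could lock in conditions that miss yours. The cautionary example is Ara h 2, another disulfide-rich allergen. Monoclonal 1C4 sees recombinant forms with or without reduction, yet can give nothing with the roasted peanut form until it is reduced. Nobody knows why, and it may not apply to your clone, as some antibodies really do depend on disulfides. Neither an ELISA listing nor a count of bonds tells you which kind you own.

1. Mix two 4× buffers, each with 200 mM Tris (pH 6.8), 40% glycerol, 4% SDS and a little bromophenol blue. Include 300 mM DTT in just one.
2. Divide both proteins between them, for instance 15 µL of sample plus 5 µL of buffer. That makes 75 mM DTT where present.
3. Give the tubes ten minutes at 95 °C. Load 2 µg per well on triplicate gels, with spare wells separating the treatments so reductant cannot creep across.
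4. Coomassie-stain one gel to show that protein is there.
5. Transfer the second to nitrocellulose. Try your monoclonal at 1:1,000 and an alkaline phosphatase anti-mouse conjugate at 1:5,000, developing with BCIP/NBT. Titrate if necessary.
6. Blot the third with your polyclonal and anti-goat secondary. It binds multiple sites, so it is more forgiving of sample treatment.

Keep the treatment that reveals the egg protein at the position of the stained band. Natural ovomucoid is glycosylated, so expect that band to be broad. A signal under only one treatment still supports identity. If only the monoclonal fails, suspect its epitope before blaming your isolation. Finally, measure concentration separately, since equal masses of egg and recombinant protein need not give equal signals.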